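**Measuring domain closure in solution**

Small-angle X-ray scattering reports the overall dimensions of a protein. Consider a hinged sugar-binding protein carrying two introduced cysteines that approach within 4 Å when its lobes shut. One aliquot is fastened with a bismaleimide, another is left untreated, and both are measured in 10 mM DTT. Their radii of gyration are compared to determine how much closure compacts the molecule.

A quick subtraction could wrongly suggest that closure barely changes the size. Expect the untreated aliquot to be shut already, since cysteines this close can form a disulfide that persists in routine DTT. Measure both aliquots and wild type across 0–150 mM fresh DTT, with matched buffer blanks. The bismaleimide remains intact, so expansion of the untreated mutant alone indicates release. Compare sizes at the lowest concentration where the difference levels off. More than 50 mM may be necessary, though this estimate derives from a single helicase. Confirm reduction by mass spectrometry.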